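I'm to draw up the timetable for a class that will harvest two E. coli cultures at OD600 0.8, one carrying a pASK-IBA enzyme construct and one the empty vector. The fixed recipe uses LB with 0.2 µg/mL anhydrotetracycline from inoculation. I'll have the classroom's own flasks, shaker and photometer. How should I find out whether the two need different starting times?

Timings often transfer badly between shakers, but I'll be using the class's equipment.

I do notice a control that gets treated too, and an active control can conceal an effect. In splicing assays, a supposedly neutral insert can itself suppress a splice site, making true suppressors seem idle. Likewise, anhydrotetracycline from inoculation can slow empty-vector cells and mask a protein's toxicity, which is why toxicity tests induce at OD600 0.5.

To be misled, though, I'd have to attribute the gap between cultures to the protein. I only need to know when each flask will be ready under this recipe. Any slowing will happen in class as well, so it belongs in my figures.

I'll follow the recipe in triplicate, time both strains to 0.8, and count backwards from the harvest.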